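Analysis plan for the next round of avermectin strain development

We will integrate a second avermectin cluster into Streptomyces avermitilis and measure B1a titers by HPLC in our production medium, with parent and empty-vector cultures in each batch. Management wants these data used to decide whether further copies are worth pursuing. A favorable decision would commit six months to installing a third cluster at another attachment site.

The decision will rest on whether two copies outperform one relocated copy. A gain over empty vector cannot establish that, because integration changes the cluster's context as well as its number. Relocation can supply a whole gain in Streptomyces, but outcomes are inconsistent among laboratories, so we will measure it in this background.

We will delete the construct's full contents from the native locus, confirm loss of production and integrate the parent-derived cluster at the site used for the second copy. All clones will undergo qPCR and junction PCR, since a high producer might already hold an unintended copy.

Several independent empty-vector (E), relocated (R) and two-copy (D) clones will be fermented beside the parent. We will estimate R − E and D − R with confidence intervals across clones.

If R matches D above E, one relocated copy suffices, and we will defer the third. If R is intermediate, only D − R will count toward the case for more copies. If R matches E and D is higher, we will credit dosage and recommend trying the third cluster.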